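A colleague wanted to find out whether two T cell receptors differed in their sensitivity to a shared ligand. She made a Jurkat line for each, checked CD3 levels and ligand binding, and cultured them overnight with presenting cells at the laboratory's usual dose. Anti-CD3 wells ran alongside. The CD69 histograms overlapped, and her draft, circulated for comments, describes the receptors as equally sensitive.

The experiment supports saying that both receptors respond, but the incubation was too long to establish equal sensitivity. CD69 levels off, which gives a weakly stimulated line time to join a strongly stimulated one. Overlapping histograms the next day are compatible with an early sensitivity difference of about an order of magnitude.

The essential revision is to end the coculture at about 4 hours. The anti-CD3 wells must end then too, because their long incubation could equally have hidden a generally sluggish line. She should include vehicle and receptor-negative controls and examine both staining intensity and the positive fraction. Her usual dose may rank the lines, but a fold difference requires a dilution series and the ratio of doses giving equal responses.

Evidence for exactly 4 hours is slender. Sampling at 2, 4, 6 and 20 hours would show when the better responder has cleared background without levelling off. Should the histograms still overlap, she needs an earlier sample or a CD3ζ phosphorylation measurement before keeping her claim.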